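In human HCT-116 cells, knocking out HS3ST1 drops antithrombin staining to background yet leaves most of the 3-O-sulfated heparan sulfate (HS) measured by mass spectrometry. HS3ST1 adds 3-O-sulfate to this sugar chain and is the only such enzyme these cells detectably express by qPCR. Antithrombin binding is a probe for the modification. Trusting those two checks, you would wrongly treat 3-O-sulfation as ruled out, although only one measured structure is depleted.

The likely explanation is that antithrombin recognizes only some 3-O-sulfated structures. The remainder's source is unknown. Enzymes missed by qPCR could make it, or some could be serum-derived HS or assay background. Whether it reaches the cell surface or supports ligand uptake isn't established.

Before claiming that 3-O-sulfation is absent or unnecessary, measure it by liquid chromatography-tandem mass spectrometry (LC-MS/MS). This reveals structures that qPCR and staining miss, but covers only those in your standard panel. Process wild-type cells, knockout cells and a medium-only blank as follows.

1. Digest about four million cells with pronase E (10 mg per g protein, 55 °C, 24 hours). Heat at 100 °C for 10 minutes and centrifuge. Add a recovery standard to the supernatant, purify by DEAE anion exchange and desalt.
2. Add carbon-13-labeled 3-O-sulfated standards covering several structures. Digest with 1.25 μL heparinase I and 2.5 μL heparinase II (each 1.2 U/ml) in 100 μL at 37 °C for 5 hours.
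3. Add carbon-13-labeled disaccharide standards, label with 2-aminoacridone, and quantify both disaccharides and 3-O-sulfated tetrasaccharides against their standards.

If the blank is positive, trace the source and repeat, first trying washed or serum-free cells. If structures remain with a clean blank, claim only the loss of those that fell. If they appear only in wild type and recovery is good, report depletion of the measured panel.

Hamster CHO-K1 cells also contain the leftover structures, at lower levels, while lacking the HS3ST1-dependent one. How much remains in other knockouts, knockdowns or cell types, including neurons, isn't established. Narrowing your claim costs nothing, so do it there too, whatever the ligand.

Staining remains appropriate for confirming loss of antithrombin-binding surface sites. Leftover 3-O-sulfate also does not invalidate an effect confirmed by rescue. In HCT-116 cells, the knockout roughly halves uptake of tau protein fibrils, and active HS3ST1 restores it while inactive enzyme does not, so its products contribute. Confirm your own knockout effect by comparing active enzyme, inactive enzyme and mock transfection.

Whether your ligand's uptake falls partly or stays unchanged, do not call what persists independent of 3-O-sulfation on qPCR and staining alone. Without mass spectrometry, limit your conclusion to the deleted enzyme's products.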